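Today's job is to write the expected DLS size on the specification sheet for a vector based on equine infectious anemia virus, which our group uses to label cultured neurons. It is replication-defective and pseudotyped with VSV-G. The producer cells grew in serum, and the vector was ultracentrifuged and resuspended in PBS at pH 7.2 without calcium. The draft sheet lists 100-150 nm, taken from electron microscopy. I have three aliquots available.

That range describes single virions, but I should allow for a main peak around 400-500 nm. VSV-G lentiviral particles can clump in neutral, calcium-free buffer once purification leaves little serum protein per virion. I cannot assume this backbone behaves identically, so I will test it. I will measure unfiltered vector, then add up to 10% serum at several vector dilutions, staying below pH 7.4. Clumps should disperse as serum per virion increases. Serum blanks and retention of signal through a 0.2 µm filter will help distinguish dispersal from serum's own scattering.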